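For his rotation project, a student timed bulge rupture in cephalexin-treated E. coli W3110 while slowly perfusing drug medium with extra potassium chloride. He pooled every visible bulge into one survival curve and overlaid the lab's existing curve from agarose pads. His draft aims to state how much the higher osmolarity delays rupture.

This overlay could credit osmolarity with a delay caused by flow. Mild perfusion can break bulges free, leaving them intact but no longer growing toward rupture.

He should replace the pad curve with a control perfused without extra potassium chloride, keeping device, rate, drug and switch unchanged. Bulges that separate or move independently belong under detachment, a competing outcome. He should report their fraction and draw curves with and without them. Because detachment's contribution is uncertain, he should also check whether radii level off after separation.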